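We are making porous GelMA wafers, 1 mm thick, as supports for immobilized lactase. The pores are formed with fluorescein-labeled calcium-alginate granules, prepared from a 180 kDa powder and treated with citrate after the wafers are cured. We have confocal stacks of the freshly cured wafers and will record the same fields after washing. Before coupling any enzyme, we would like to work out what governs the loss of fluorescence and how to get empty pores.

Begin by stirring the alginate solution at 80 °C for three days, aiming for 16 kDa. The reason follows from the signal. Fluorescein marks chains whether or not calcium links them, so fading requires both dissolution and escape. Escape takes roughly L²/D, where L is half the thickness and D is diffusivity within GelMA. Citrate handles dissolution, but the network probably makes D tiny for long chains, leaving residue for days. Shortened chains should clear in about 48 hours. Experience differs among laboratories, so compare wafer centers before and after leaching, using heated and unheated alginate.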